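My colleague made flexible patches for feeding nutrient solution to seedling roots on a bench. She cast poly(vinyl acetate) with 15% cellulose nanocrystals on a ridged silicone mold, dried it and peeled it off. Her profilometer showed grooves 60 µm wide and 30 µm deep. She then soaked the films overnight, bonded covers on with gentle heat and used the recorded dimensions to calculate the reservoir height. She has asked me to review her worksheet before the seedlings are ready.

A depth measured on a freshly peeled film of this composite does not describe the sealed channel. Only about a quarter to a half survives soaking and thermal bonding, so her channels may be 8–15 µm deep. Halving the height raises predicted resistance around sevenfold, which would leave the roots underfed.

She should remake the patches with one added step. After a week of vacuum drying at 60 °C, each film stays on its mold and is pressed between PTFE sheets at 90 °C for one hour. Covers are pressed on their casting slabs. The pressure is not established, so she should use the lowest at which samples survive bonding. Embossing flat film under those conditions would barely mark it.

She can then cool, demold, soak overnight in deionized water at 20 °C and bond at 50 °C for 15 minutes. The worksheet needs the height h from bonded cross-sections in ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], with viscosity μ, length L, flow Q and width w. Finally, air pushed through each submerged patch should emerge only at its outlets.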